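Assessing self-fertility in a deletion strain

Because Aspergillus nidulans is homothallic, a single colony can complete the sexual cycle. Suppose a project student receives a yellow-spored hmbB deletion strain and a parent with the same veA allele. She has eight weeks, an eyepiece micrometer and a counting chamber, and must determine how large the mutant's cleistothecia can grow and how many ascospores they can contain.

She should use deep plates, with 40–45 mL of complete agar per 9 cm dish, and leave them unsealed. Although restricting air usually favors fruiting, this mutant apparently requires an intermediate supply, and both taped and ordinary unsealed plates yield dwarf, almost sporeless bodies. On deep agar, a few normal-sized cleistothecia arise at the colony edge and should be scored separately. They need four to six weeks to fill, during which spore viability declines toward zero. As the evidence is modest, she should grow the other two plate types for comparison.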